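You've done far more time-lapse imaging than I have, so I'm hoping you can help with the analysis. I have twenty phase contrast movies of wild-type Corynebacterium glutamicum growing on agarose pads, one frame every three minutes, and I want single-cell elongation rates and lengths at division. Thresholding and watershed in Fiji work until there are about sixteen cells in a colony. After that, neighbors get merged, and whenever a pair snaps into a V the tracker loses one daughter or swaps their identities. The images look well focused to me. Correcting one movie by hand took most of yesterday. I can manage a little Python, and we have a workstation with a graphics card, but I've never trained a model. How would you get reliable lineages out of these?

I'd switch to Omnipose with its pretrained bacterial phase contrast model, bact_phase_omni. It separates crowded cells well, runs on your GPU and may need no training.

- Correct drift and crop each colony first, then check the masks against your hand-corrected movie.
- Import the masks into Fiji's TrackMate with the label image detector, and use the LAP tracker with splitting enabled. Start with a linking distance of about one cell length.
- Flag sudden length jumps and daughters whose lengths don't sum to their mother's, then correct only those.
- Define division as the snap, and stop when colonies form a second layer.

If cells still merge, fine-tune on ten to twenty corrected crowded frames. If identities still swap, try DeLTA, which uses learned tracking, and image every minute in future.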